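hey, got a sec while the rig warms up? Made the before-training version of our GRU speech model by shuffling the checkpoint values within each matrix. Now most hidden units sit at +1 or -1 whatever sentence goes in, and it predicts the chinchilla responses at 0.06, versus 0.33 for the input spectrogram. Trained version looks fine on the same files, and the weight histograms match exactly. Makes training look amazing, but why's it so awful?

Your shuffle has most likely pushed the GRU into saturation. Trained weights can be large because their arrangement balances them. Shuffling keeps the sizes but destroys that balance, so units pin at ±1 and stop carrying the sentence. Histograms can't reveal this, and the 0.06 reflects a broken control.

For a real before-training version, use the step-zero checkpoint, or build the model afresh with its original initializer, whose small weights usually preserve most input information. Run about ten seeds with the same preprocessing, standardize the features and retune the ridge penalty for each. With the same time lags, early layers should roughly match the spectrogram's 0.33. Report trained minus freshly initialized as the benefit of training, and expect it to be much smaller.

To find the source of the saturation, run one sentence through:

- Zero the recurrent weights. If units come unstuck, recurrent gain is the culprit, which is my bet.
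- If they stay pinned, check input normalization and scale down the input weights, then try zeroing the biases.
- Check whether the gates share a stacked matrix, as in PyTorch. Shuffling it whole mixes reset, update and candidate weights, so shuffle each block separately.

If you also want a shuffled control, shrink the weights until few units saturate and activity varies with the sentence, and report it as rescaled. Choose that scale before looking at the chinchilla scores.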